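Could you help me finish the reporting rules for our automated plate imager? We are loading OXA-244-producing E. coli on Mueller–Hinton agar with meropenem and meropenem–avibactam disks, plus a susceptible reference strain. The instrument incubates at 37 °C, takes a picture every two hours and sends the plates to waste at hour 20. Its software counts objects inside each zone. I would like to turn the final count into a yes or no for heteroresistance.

Colonies from OXA-48-like producers can be invisible at hour 20 yet appear by hour 40, so your final picture comes too early. Postpone disposal, image through hour 40, and have zero counts at hour 20 return "undetermined". Return "positive" for verified E. coli colonies inside the meropenem zone, and "screen-negative" only for zones still empty at hour 40. Image the reference and combination zones equally long, as their staying clear argues against drug decay alone. Repeat runs with growth inside the reference zone. The ideal duration is unsettled, so log when colonies emerge.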